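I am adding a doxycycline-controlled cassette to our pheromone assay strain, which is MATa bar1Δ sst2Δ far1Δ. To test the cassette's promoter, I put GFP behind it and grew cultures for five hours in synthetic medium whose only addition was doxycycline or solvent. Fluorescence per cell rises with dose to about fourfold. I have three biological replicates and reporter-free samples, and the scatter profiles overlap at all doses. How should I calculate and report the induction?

Subtract the matching reporter-free fluorescence from each sample, then divide each doxycycline value by its solvent value. That ordinary fold change is the right measure here.

A fourfold rise in this background would deserve suspicion if you had activated the mating pathway. Pheromone can lift reporter protein per cell about three- to fourfold whatever the promoter, through a dose-dependent, Ste12-dependent effect that survives deletion of FAR1. Such experiments need normalization to side scatter and comparison with constitutive promoters. Your cultures received only doxycycline or solvent, neither of which activates that pathway, and the overlapping scatter profiles agree with unchanged size and shape. You have no pheromone boost to remove.

Use the same single-cell gate throughout and take the median fluorescence of each sample on a linear scale. Calculate the background-subtracted ratio separately for each biological replicate, then plot the ratios against dose with their mean and spread. Report that doxycycline induced the reporter about fourfold after five hours, and state the concentration that gave this response.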